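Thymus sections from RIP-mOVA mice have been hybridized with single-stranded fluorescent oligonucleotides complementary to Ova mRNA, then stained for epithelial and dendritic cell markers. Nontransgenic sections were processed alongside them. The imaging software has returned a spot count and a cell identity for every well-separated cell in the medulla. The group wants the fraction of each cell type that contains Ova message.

Suppose a cell holds S sense and A antisense copies. Random-primed qPCR reflects S + A. The second term may explain why RIP-mOVA appears positive across antigen-presenting subsets, including dendritic cells, although RIP-OVAhi, sharing its promoter, is positive only in mature medullary epithelium.

These oligonucleotides pair only with sense RNA, so A drops out: spots ≈ eS + b, where e is detection efficiency and b is background. The relevant line and strand are already being measured. Set the threshold from nontransgenic sections as usual, then divide positive cells by cells scored for each type.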